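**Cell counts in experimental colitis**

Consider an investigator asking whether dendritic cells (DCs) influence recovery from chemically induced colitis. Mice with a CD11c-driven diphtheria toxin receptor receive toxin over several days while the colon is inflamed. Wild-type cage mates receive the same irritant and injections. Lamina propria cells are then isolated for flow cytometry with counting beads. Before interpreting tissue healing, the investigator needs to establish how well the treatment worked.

A broad gate records only the net change in its members. In inflamed lung, sustained CD11c-directed depletion can leave both MHCII+CD11c+ and CD11b+ DC totals intact, because a surplus of CD64+ inflammatory DCs makes up for the missing conventional cells. Support comes from a single model, so an equivalent offset in colon must be tested.

Begin by excluding macrophages with several markers, since CD64 alone also removes inflammatory DCs. Using inflamed controls to place gates, separate XCR1+ cDC1s, CD11b+ CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Resolve the Mgl2+ portion of cDC2s, checking that these markers discriminate well in gut.

Tabulate numbers and proportions, and express each subset's depletion as 1 − (mean treated count / mean control count). Then sum the changes across non-overlapping subsets, including unassigned cells, to account for the total.

Conventional losses balanced by inflammatory gains indicate effective depletion with altered DC composition. Survival of sensitive populations, such as cDC1s and plasmacytoid DCs, points instead to a treatment problem.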